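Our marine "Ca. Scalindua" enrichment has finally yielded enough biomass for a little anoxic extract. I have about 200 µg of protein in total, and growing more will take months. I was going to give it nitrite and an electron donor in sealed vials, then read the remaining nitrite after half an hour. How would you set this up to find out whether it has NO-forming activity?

A quick test could make an active extract look dead. Dilute anammox extract may use only about 5% of the nitrite in thirty minutes, and shaking to hurry it along can backfire. Despite the argument that it strips out inhibitory NO, shaking appears to lower activity in "Ca. Kuenenia". The evidence is slight and may not extend to your organism.

Let a thin layer and ample headspace remove the NO. In each anoxic 20 mL vial, put 0.3 mL containing 200 mM phosphate (pH 6.2), 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 9 µg protein. Start with 0.5 mM nitrite, seal, and leave motionless in darkness at 30 °C, sampling across four hours.

You can afford three standing and three shaken vials, plus protein-free blanks for each treatment. Switch to shaking only if it wins.

For nkat/mg, divide the linear, blank-corrected consumption in µM/s by 0.03 mg/mL. Reserve some extract to confirm the gaseous products with ¹⁵N-nitrite and GC-MS.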